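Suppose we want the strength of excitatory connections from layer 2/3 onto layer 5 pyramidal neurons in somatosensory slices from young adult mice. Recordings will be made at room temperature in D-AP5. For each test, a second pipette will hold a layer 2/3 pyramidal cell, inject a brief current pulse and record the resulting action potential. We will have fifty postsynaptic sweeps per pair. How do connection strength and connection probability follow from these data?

Begin with what generates a sweep. The measured current is the sum, over stimulated neurons, of each neuron's spike count times its current per spike, plus background.

With glutamate uncaging, the spike counts are unseen, and the stimulus also excites parvalbumin (PV) interneurons. Their inhibition lowers the measured excitation, which is why uncaging estimates of this pathway call for maps with and without PV silencing.

Here the stimulus is current passed through a pipette into one neuron. It does not directly excite neighboring PV cells, and the recorded action potential fixes the spike count at one. The sum therefore collapses to a single term:

Sweep = unitary synaptic current + background.

Align the sweeps on the presynaptic spike, subtract the baseline and average, so that unrelated background tends toward zero. The short-latency peak of that average is the connection strength. Keep transmission failures in the average, and discard only trials lacking a verified spike. Connection probability is the number of connected pairs divided by the number tested. Use this ordinary paired analysis, with no silencing.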